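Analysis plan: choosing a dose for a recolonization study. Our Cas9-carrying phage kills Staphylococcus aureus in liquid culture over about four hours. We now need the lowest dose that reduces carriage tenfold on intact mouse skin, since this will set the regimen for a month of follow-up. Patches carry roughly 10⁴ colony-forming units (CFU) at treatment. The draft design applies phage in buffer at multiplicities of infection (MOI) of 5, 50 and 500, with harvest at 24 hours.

Each count reflects bacterial growth on the patch and the loss of cells that received phage DNA and then made Cas9 and its guide. Killing takes hours, but a small volume of buffer dries in about 15 minutes, probably suppressing expression even after successful adsorption. The draft could therefore yield a flat dose curve from a working construct. We will determine the dose in hydrogel that keeps the patch moist.

1. We will select a sterile, water-based gel without antimicrobials and verify that it preserves phage activity and bacterial viability.
2. Particles per patch will equal MOI × CFU, and stock titer will equal that number divided by stock volume. With 10 µL per patch, our doses require 5 × 10⁶, 5 × 10⁷ and 5 × 10⁸ particles/mL.
3. Shortly before dosing, each aliquot will be mixed gently into about 40 µL of gel. Dose-matched non-targeting phage and phage-free gel will be prepared identically. Both phages will also be given in buffer at the top dose.
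4. Under anesthesia, gel will be delivered by positive-displacement pipette, spread across the entire patch and left wet. Mice will recover singly without loose bedding.
5. Before the main experiment, a pilot must show that patches stay moist for at least the four hours needed in culture. If gel dries or is groomed away, all groups will receive more vehicle or a non-absorbent cover. Bacteria on covers will be included at harvest.
6. At each dose, killing will equal mean log₁₀ CFU with non-targeting phage minus that with targeting phage in the same vehicle. We will select the lowest gel dose reaching 1.0 and report its confidence interval.

If no dose qualifies, we will review hydration before extending the range. Support for this approach is narrow, and retention or contact may explain some of the benefit. The buffer groups will show whether the vehicle matters in our model, and the selected dose will apply only to the formulation tested.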